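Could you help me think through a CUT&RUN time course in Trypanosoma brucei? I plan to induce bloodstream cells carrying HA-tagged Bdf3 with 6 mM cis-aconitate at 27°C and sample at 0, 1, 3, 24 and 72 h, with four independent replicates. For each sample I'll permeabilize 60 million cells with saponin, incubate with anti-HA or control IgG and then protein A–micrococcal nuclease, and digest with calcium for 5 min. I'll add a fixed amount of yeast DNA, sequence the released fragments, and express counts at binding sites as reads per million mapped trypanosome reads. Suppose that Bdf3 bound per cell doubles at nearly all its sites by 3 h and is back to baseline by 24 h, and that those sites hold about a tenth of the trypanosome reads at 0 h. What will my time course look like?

You should see a clear transient rise, with signal at binding sites reaching roughly 1.8 times baseline at 3 h and returning to baseline by 24 h. Your assumptions don't fix the 1 h value, and 72 h will stay at baseline if binding does.

The rise falls slightly short of twofold because the extra reads also enlarge the denominator. Of 100 reads at 0 h, 10 come from sites and 90 from elsewhere. Doubling gives 20 out of 110, or about 18%. Reads per million would hide the change if the sites dominated the library, but at a tenth they compress it only modestly.

Could shifting background produce such a peak by itself? Background released per cell would have to roughly halve specifically at 3 h, consistently across four independent replicates, which is unlikely with matched processing. Your IgG samples and yeast DNA would also expose a shift that large. Scaling to the yeast reads should show steady background and a rise close to twofold at the sites.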